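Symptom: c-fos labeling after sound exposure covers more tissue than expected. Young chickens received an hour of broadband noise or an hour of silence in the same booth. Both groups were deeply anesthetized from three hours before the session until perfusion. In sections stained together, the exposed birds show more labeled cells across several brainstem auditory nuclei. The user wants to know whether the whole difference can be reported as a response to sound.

Yes, proceed with the ordinary comparison of sound against silence. Such maps become misleading when playback makes awake birds hop or flap, because movement induces the same genes, even in darkness. Those experiments need inclusion based on measured stillness and extra birds to cover exclusions. These chickens were anesthetized well before and throughout exposure, so the noise could not have set one group moving. Count labeled cells blind at matched anatomical levels, average within each bird and compare the groups. Widespread labeling is reasonable, since broadband noise stimulates much of each nucleus's frequency map.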